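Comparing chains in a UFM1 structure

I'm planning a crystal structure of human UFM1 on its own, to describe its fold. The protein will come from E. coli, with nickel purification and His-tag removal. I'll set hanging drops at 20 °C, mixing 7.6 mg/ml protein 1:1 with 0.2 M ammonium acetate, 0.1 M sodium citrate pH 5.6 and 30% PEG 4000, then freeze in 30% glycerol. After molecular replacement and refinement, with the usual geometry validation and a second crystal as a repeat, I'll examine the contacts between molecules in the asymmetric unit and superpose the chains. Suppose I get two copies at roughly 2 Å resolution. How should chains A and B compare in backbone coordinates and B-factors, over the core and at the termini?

If I imagine this ending wrongly despite good geometry and a matching second crystal, I suspect the lattice, because both crystals would probably share it. I could mistake the A–B contact for a solution dimer, or a pinned tail for a preferred conformation. Packing alone could easily produce that contact, but the aim is to describe the fold. To spoil that, packing would have to rearrange a compact β-grasp domain, whereas it usually just nudges loops and side chains.

I also wonder whether tight non-crystallographic symmetry restraints could manufacture agreement. At 2 Å, the data should reveal substantial differences, and relaxing the restraints would probably shift the core by only a tenth of an ångström or so.

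I therefore expect nearly identical cores, with a backbone RMSD of roughly 0.3–0.6 Å and similar B-factor profiles, lowest in the sheet and main helix. One chain may have higher B-factors overall because it is more loosely packed. The termini, especially the C-terminal tail, should have higher B-factors and may diverge by several ångströms or lack density, unless a neighbour holds one in place. I'd treat those differences as flexibility sampled by packing, and would need solution evidence before calling the pair a dimer.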